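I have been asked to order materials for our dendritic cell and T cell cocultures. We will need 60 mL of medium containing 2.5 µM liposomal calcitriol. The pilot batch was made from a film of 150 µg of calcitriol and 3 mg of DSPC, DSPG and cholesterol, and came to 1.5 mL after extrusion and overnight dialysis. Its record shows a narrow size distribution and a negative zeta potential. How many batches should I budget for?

The natural first move is to divide input by volume, which gives 240 µM and says one batch is plenty. But cholesterol-containing DSPC liposomes keep only about 2% of their calcitriol through this procedure, and size and charge would not show the loss.

My estimate in µM should be 2.4 × micrograms added × fraction retained / final millilitres, or about 5 µM. That means roughly twenty batches, with liposome stock making up half the culture volume. I cannot dose that way, and cationic DPTAP would load no better.

Unless we need rigid membranes, I will order unsaturated DOPC to replace DSPC. Retention near 60% would give about 145 µM, so roughly 1 mL would cover the work.

These percentages come from one laboratory, so I will check one batch before finalising the budget. I will assay drug and lipid by reversed-phase chromatography before extrusion and after dialysis, correcting for volume. Measured content will set our doses, with lipid-matched empty liposomes and free calcitriol as controls.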